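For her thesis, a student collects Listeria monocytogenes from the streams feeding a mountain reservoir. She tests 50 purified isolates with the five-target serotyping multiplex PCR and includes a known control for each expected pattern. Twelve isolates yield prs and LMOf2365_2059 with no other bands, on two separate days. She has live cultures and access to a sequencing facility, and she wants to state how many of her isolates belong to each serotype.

Question 1. Can she conclude that the twelve are 1/2b, 3b or 7?

She cannot, because the markers are only associated with serotype. The same pattern arises in 4b strains of sequence type 782, which have no LMOf2365_1900, and in 1/2a strains that have shed lmo0737 and gained LMOf2365_2059. Either may be present in streams, so following the key could overcount 1/2b and undercount 4b and 1/2a.

Question 2. Why do her controls and second run leave this unresolved?

They check that the reaction detects the genes, which it does. The mistake lies in translating genes into antigens, so even searching a genome for the five targets would repeat it.

Question 3. What should she do before counting?

She should sequence all twelve and place them among references of known serotype by core-genome multilocus sequence typing. Lineage separates 1/2a (II) from 1/2b (I), but recognising sequence type 782 within lineage I requires identifying the clone. Alternatively, she can use full O and H antiserum panels. Unchecked isolates stay listed as "serotype unconfirmed."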